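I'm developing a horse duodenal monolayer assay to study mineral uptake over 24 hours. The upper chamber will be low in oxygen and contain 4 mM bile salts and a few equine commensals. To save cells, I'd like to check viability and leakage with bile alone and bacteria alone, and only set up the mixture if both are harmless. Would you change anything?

Include the mixture on your first plate. Oxygen-limited human duodenal co-cultures survive 4 mM bile plus commensals although either alone ruins them, so your rule could exclude a workable condition in horse cells too. I suspect the bacteria make bile less stressful at low oxygen.

Use triplicate wells with neither, each alone, and both added together, all at your final oxygen level. After 24 hours, assess Lucifer Yellow leakage and live/dead staining. Let the single additions fail if they will, and keep 4 mM provided the mixture matches the wells given neither.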